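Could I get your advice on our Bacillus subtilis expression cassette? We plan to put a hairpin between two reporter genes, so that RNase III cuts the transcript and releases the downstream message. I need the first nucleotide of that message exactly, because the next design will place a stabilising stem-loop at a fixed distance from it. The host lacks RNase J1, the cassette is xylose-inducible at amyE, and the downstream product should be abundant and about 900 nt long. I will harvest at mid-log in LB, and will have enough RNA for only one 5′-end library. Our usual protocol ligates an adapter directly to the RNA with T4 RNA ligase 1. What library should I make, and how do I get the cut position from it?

Your transcript begins with a triphosphate, which T4 RNA ligase 1 cannot join to an adapter. RNase III cleavage leaves a monophosphate, which it can. Direct ligation therefore already favours the end you want. Pyrophosphatase or kinase treatment would only admit primary transcripts or broken molecules.

Once cut, could the message acquire a different first nucleotide? Ordinarily RNase J1 would chew inward from that monophosphate, but your host lacks it, and RNase J2 is a much weaker exonuclease. RNase Y could cut elsewhere, and cellular enzymes could convert the original triphosphate to a monophosphate, but those ends should mostly map away from the hairpin.

RNase III normally cuts both arms of a stem. The downstream message begins at the cut in the second arm, so that is your coordinate. Molecules nicked only in the first arm would start farther upstream and be easy to distinguish. The released end might remain paired with its partner strand and ligate poorly, but ordinary heating and chilling before ligation should free it. Ligase preferences can distort counts, although they cannot move a junction, and your product should be abundant.

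After ligation, the molecule must reach the sequencer. A small RNA size selection would discard a 900 nt product, whereas priming within the reporter gives a conveniently short amplicon. Extra bases added by reverse transcriptase fall beyond the adapter, so they cannot disturb the junction either.

Make your usual direct ligation library from xylose-induced cells, without end treatment. Reverse transcribe from about 150 nt downstream of the hairpin, amplify with adapter and reporter primers, and sequence across the junction. Align the reads to the cassette and take the first base after the adapter in the dominant second-arm peak as your first nucleotide. As one check, confirm that any first-arm peak fits the expected two-nucleotide 3′ overhang. I am quite confident this will give the exact position your next design needs.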